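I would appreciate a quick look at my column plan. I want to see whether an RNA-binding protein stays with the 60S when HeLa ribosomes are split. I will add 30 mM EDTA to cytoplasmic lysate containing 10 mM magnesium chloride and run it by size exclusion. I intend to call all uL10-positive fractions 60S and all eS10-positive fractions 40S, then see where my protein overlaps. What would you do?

Those labels would mislead you. After this treatment, uL10 elutes both with the 60S and in a pool lacking 28S rRNA, so overlap with it need not mean overlap with a subunit. Meanwhile eS10 is undetectable in the 40S peak and comes off late.

Run an untreated portion in magnesium buffer. For the treated portion, replace the running buffer's magnesium with 30 mM EDTA, and check that the polysome and 80S peaks are gone. Collect right through the late fractions and extract both RNA and protein from every tube.

Use absorbance with 18S and 28S rRNA to place the subunits in each run. The dissociated ones elute slightly earlier, so fraction numbers will not transfer exactly. Then blot the complete series beside input, confirming intact rRNA and full-length proteins to exclude degradation. Accept a marker only if it tracks its rRNA.

Late elution of your protein would not exclude binding, given that real ribosomal proteins elute there too. Score it as staying with the 60S only if it follows the 28S peak.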